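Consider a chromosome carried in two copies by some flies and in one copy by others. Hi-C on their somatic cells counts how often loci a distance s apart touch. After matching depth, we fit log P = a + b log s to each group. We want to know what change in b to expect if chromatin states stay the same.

Paired homologs yield P₂ = C(paired) + T, where C counts within-copy contacts and T counts between-copy contacts. A lone chromosome yields P₁ = C(alone). Per copy, therefore,

P₁ − P₂ = −T + [C(alone) − C(paired)].

T's share grows with distance, so subtracting it steepens decay. The bracket represents refolding, which neither phasing nor downsampling supplies. In one model it reverses the outcome, probably through increased flexibility. Estimate both terms by simulating tethered and separated homologs independently with identical states, then taking b(unpaired) − b(paired). Expect a positive value, and check whether measured inactive chromatin shifts too.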